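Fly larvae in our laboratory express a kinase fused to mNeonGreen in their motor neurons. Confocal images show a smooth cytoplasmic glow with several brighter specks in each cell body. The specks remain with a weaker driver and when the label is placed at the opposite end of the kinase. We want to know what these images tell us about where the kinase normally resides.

The microscope detects the fluorophore, so a speck can arise from clustering of either kinase or tag. Unfused mNeonGreen can form largely immobile foci in worm neurons, even at single copy, although that limited evidence does not cover flies. Changing dose or terminus leaves both candidate causes present. Separating them requires removing each in turn. Remove the kinase by expressing mNeonGreen alone, matching driver, level, cells and age. Replace the tag with mEYFP (A206K), which stays diffuse in worms, at similar, near-native expression. Specks that need the kinase, survive the replacement and match antibody staining can be trusted.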